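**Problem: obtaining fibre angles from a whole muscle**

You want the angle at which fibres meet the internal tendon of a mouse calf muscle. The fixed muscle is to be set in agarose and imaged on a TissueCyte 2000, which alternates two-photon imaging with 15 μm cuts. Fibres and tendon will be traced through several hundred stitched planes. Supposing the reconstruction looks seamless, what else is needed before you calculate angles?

**What can go wrong.** A seamless stack can still be skewed. With agarose-embedded tumours, this instrument gives adjacent planes that align within about 20 μm but end planes that lie up to a few hundred microns apart sideways. Whether muscle behaves that way is unsettled. If it does, the traced directions will be distorted, and aligning on the fibres would remove real slant along with the drift.

**What to do.** Add spheres, whose cross-sections have the same lateral centre at every depth.

1. Cast fluorescent agarose beads about 90 μm across around the muscle, aiming for a few hundred per plane. Image the full depth.
2. Segment the beads in each stitched plane. Fit a radially symmetric profile to obtain each centre and its uncertainty σ, and discard poor fits.
3. Pair beads in consecutive planes by nearest neighbour. Keep those present in at least two physical sections, and set some aside for checking.
4. For bead b in planes i and j, write r = (x_bi − x_bj) − (d_i − d_j), where x is the measured centre and d is the plane's offset. Hold one offset at zero and find the rest together by minimising Σr²/(σ_bi² + σ_bj²).
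5. Repeat for y, because one axis can drift while the other stays still.
6. Plot the offsets and their uncertainties against depth, comparing different sides of the muscle.

**How to decide.** If all offsets are small against the precision you need, use that stack uncorrected, but keep putting beads in later blocks. If regions disagree, investigate rotation, deformation or stitching errors, which one shift per plane cannot repair.

If all sides move together, subtract the offsets and see that the beads you set aside no longer lean. This will not expose a bias common to every bead, or muscle moving within the agarose. Compare the slant with an independent reference, such as a scan taken before cutting, and accept the angles when the two agree.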